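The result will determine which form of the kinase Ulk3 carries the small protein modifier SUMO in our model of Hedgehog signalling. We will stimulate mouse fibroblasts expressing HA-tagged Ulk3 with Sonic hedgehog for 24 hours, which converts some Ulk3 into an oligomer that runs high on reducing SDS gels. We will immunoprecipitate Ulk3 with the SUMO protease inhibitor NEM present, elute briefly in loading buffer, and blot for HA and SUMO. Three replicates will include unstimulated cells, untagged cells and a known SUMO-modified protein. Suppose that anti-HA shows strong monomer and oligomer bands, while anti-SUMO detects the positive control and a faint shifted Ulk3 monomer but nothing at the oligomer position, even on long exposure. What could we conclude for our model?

The faint shifted band supports some SUMO modification of Ulk3, provided it is absent from the untagged cells. The harder question is whether SUMO on the oligomer would have been seen.

It could have been removed after lysis, but NEM is present and the modified monomer survived in the same tube, so that is unlikely. The oligomer could have been lost in the pellet, left on the beads or transferred poorly, but its strong HA band shows that plenty reached the membrane. With similar amounts of both forms, equal modification should give broadly similar SUMO signals, as long as the antibody can reach its target equally well.

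That condition is doubtful. An oligomer that survives SDS and reducing agent is either covalently linked or so tightly packed that it has not unfolded. In a packed assembly, SUMO could be buried while a flexible HA tag remains exposed, especially if SUMO helps hold the subunits together. Your positive control shows only that the antibody recognizes accessible SUMO, and neither longer exposure nor replication would uncover a hidden epitope. The origin of the shifted monomer is also uncertain, because loading buffer may release a few subunits from the oligomer. A heavily modified oligomer that sheds a little material could therefore give exactly the blot you describe.

You could conclude that some Ulk3 carries SUMO, but not that the modification is confined to the monomer. I cannot say that masking is occurring, but I am confident this blot would not exclude it. Before fixing the model, cut out the oligomer region, dissociate the recovered protein with a stronger treatment such as concentrated formic acid, and rerun it beside an equal amount of identically treated protein from the monomer region, including the shifted band. If HA confirms dissociation and a SUMO-positive band appears, the oligomer carries SUMO. If it dissociates and stays negative while the monomer keeps its signal, you have good grounds for favouring the monomer.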